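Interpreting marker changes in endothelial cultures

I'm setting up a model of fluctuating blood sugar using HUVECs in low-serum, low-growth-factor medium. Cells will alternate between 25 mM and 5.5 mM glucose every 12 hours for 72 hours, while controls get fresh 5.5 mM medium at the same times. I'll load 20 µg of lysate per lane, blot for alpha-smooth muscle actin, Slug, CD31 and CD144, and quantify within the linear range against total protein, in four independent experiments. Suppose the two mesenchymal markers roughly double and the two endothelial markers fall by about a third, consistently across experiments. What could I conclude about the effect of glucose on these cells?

A rise in alpha-smooth muscle actin and Slug alongside a fall in CD31 and CD144 is the pattern expected of endothelial-to-mesenchymal transition. Opposite changes are hard to explain by a loading error, and the matched medium changes mean that both groups share the handling and the low-serum stress.

One alternative is that the cells are responding to osmolality. The extra 19.5 mM glucose adds about 20 mOsm/kg to a medium of roughly 290, a change of about 7%. Cells correct volume shifts of that size quickly, and strong hypertonic responses usually involve increases several times larger. To account for the result, this mild step would have to double two proteins and deplete two others by a third. That is unlikely, whereas glucose has well-established routes to such changes through oxidative stress and TGF-beta signalling. An arm alternating with 5.5 mM glucose plus 19.5 mM mannitol would test the point formally, and would probably resemble the control.

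A separate question is whether fluctuation itself matters. The treated cells also spend 36 hours in high glucose and average about 15 mM, which could plausibly produce much of the change. This does not weaken the evidence for a glucose effect, but a claim that swings are worse than steady elevation would need constant 15 mM and 25 mM arms.

The supported conclusion is that intermittent high glucose over 72 hours shifts HUVECs towards a mesenchymal marker profile relative to normal glucose, consistent with partial endothelial-to-mesenchymal transition. Because the blots average over the culture, they do not establish how many cells changed, or whether the change is stable or functional.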